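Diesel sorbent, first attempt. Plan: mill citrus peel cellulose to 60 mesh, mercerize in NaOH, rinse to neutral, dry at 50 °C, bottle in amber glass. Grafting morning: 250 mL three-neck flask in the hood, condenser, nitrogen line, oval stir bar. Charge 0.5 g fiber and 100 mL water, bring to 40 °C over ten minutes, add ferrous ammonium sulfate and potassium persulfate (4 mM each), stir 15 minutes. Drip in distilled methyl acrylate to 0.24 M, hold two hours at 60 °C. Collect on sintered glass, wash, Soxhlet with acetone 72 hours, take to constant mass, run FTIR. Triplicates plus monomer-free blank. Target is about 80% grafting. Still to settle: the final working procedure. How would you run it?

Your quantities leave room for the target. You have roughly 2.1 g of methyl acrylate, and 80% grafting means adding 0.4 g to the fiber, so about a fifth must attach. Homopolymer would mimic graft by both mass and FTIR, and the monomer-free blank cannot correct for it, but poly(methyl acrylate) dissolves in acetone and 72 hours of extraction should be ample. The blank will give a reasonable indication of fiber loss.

For that fifth to attach, though, initiator and monomer must get inside the fiber. What state will it be in when they arrive? Mercerizing swells cellulose, but drying draws the fibrils together and lets hydrogen bonds close the pores, which can be slow to reopen. Your bottled fiber gets only ten minutes in water before the initiator goes in. Radicals are short-lived, so if the interior is still closed, they will react at the surface or in solution. You would risk making mostly homopolymer, which the acetone then removes, leaving almost no gain. Neither purging nor reordering the reagents would open those pores, whereas time in water should help and costs only a day.

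I'd make one change. Stir each 0.5 g portion, including the blank, slowly in its 100 mL of water for about 24 hours at room temperature. Then warm that same suspension to 40 °C and continue as written. That addresses the main risk, although it cannot guarantee 80%.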